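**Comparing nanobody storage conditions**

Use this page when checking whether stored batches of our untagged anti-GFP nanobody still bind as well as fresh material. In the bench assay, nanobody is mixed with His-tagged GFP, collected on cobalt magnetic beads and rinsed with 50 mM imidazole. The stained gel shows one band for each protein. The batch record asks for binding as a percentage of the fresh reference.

1. Match GFP input, nanobody dose, beads, rinses and loading, so that amounts are comparable.
2. Run each batch without GFP and subtract that nanobody signal, because beads bind some directly.
3. Record 100 × corrected stored nanobody / corrected fresh nanobody. Active nanobody might help GFP withstand the imidazole, so dividing by eluted GFP could flatter a failing batch.
4. Log eluted GFP separately, beside a GFP-only tube. It qualifies as a loading control only when replicates show that nanobody leaves its recovery unchanged.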